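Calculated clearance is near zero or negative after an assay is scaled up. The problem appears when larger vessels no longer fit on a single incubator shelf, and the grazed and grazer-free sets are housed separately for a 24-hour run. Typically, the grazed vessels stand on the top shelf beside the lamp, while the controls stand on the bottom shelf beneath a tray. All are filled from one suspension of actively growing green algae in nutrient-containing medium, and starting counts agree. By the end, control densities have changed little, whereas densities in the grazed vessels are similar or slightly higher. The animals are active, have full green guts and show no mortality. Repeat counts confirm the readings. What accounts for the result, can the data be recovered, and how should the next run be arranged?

Unequal light almost certainly explains it. Algae beside the lamp grew fast enough to replace those eaten, while the shaded controls barely grew. The clearance calculation assumes equal growth in both sets, so the extra growth cancels the grazing. Warmth from the lamp may have added to the difference.

The data cannot give reliable clearance rates, because growth on the top shelf was not measured. Running grazer-free vessels on both shelves for 24 hours would confirm the cause and allow a rough correction, but that estimate should be labelled approximate and the assay repeated.

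Run the next assay in darkness, which largely stops algal growth. Put grazed vessels and at least three controls on every shelf, randomise their positions, and check the water temperature on each. Keep volumes identical and resuspend the algae equally in all vessels, especially before sampling. If light is essential, make it dim and even, and pair each grazed vessel with an adjacent control. If space is short, run complete batches on successive days.

Calculate clearance within each shelf as the natural log of the ratio of final control density to final grazed density, multiplied by volume and divided by animal number and time. Aim for 20 to 30% depletion relative to controls, adding animals if the larger volume makes the difference too small to count reliably.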